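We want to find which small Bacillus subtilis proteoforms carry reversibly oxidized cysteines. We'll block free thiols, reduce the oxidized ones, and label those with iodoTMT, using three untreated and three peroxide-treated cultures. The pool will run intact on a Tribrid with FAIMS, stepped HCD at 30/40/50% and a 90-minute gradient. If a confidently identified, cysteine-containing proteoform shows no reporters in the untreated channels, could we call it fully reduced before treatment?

You would be reading an absent signal as a zero, on the strength of a different signal from the same scan. That works only if the conditions produce both efficiently. Otherwise the easier signal makes the measurement look healthy while the harder one sinks below detection.

Here the confident match vouches for backbone fragmentation, but your claim rests on cleavage of the tag. When few tags cleave, the weakest channels are likely to vanish first. A partly oxidized protein could then appear fully reduced, and a modest peroxide response would look like an on-off switch.

Whole proteoforms give up iodoTMT reporters reluctantly at energies that sequence them well. Even with ordinary full labeling, your stepped method may leave about three quarters of cysteine-containing identifications short of six channels, while the remaining ratios look fine. Acquire two scans on each precursor, starting with CID at 25% to identify it and HCD at 80% to release reporters. With full labeling this roughly doubles the number quantified, but completeness reaches only about 60%, so measure yours in a pilot. Report oxidation ratios for proteoforms with all six reporters, and list the others as unquantified.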